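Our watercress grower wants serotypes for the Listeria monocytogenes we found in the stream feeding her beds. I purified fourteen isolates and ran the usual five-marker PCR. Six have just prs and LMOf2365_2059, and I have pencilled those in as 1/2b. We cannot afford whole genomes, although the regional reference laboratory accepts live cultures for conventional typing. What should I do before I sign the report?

The natural first move is to rerun the six with fresh DNA and a 1/2b control. However, a perfect repeat would leave the serotype undecided. Streams can carry a 4b clone, ST782, that is missing LMOf2365_1900, as well as 1/2a strains that carry LMOf2365_2059 and have lost lmo0737. Both truly have the marker combination you saw.

Send all six to the reference laboratory and explicitly request the full O and H antiserum panels. The O reactions will separate 4b from 1/2b. You need the H reactions too, because 1/2a and 1/2b share their O antigens. Report the serological result even if it contradicts your gel, and keep the bands in a separate field.

If the fee is too high, screen by seven-locus sequence typing, looking for ST782 or any lineage II type. Extra lineage-specific and 4b-specific PCR targets are another screen, though those markers can also move.

Many such isolates really are 1/2b, but nobody knows how common the exceptions are in nature. Sign off anything unverified as "PCR profile IIb, serotype unconfirmed."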